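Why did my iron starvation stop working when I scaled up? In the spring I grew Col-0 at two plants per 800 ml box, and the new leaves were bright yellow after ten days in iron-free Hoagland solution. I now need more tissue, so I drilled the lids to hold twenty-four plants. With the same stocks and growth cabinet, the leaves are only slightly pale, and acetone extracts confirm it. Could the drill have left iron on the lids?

**Best answer:** Suspect the extra plants before the drill. Supply per plant equals concentration × volume ÷ plant number, so going from two to twenty-four left each with a twelfth of its former manganese and zinc. That matters because roots short of iron make more of the transporter IRT1, which lets these metals in too. Their build-up is thought to intensify yellowing, and your plants now have much less to absorb.

Return to two per box for the strongest chlorosis, and get more tissue by running more boxes. Eight per box gives 100 ml each and should still produce clear symptoms. Keep manganese and zinc at full strength, maintain sulphate, and refresh every box on the same timetable.

The size of this effect is not well established across setups, so run your drilled lids with two, eight and twenty-four plants, covering spare holes and including matching iron-fed boxes. Compare chlorophyll per area in the new leaves. If even the pairs stay green, have leaf iron, manganese and zinc measured before you replace anything.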